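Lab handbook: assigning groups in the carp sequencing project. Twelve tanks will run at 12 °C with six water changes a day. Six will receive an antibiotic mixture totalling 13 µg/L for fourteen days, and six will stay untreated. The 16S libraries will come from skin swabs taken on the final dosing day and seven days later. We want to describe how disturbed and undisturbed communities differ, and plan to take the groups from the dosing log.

1. Confirm the material. Dosing records can mislead for tank water, where a low-dose shift can need two weeks to emerge and largely fades within a clean week. These libraries come from skin.
2. Confirm the dates. Skin divergence shrinks after dosing but stays detectable for at least two weeks, which covers both collections.
3. Keep each tank's swabs together in permutation tests, since tanks receive the treatment.
4. Assign the groups from the dosing log as planned, because it matches the skin's state on both days.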